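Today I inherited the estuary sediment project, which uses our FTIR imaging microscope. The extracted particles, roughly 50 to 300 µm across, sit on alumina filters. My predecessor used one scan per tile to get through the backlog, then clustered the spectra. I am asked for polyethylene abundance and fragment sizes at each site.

One scan per tile leaves little signal to spare. Infrared spectra weaken at particle margins much as Raman spectra do, so clustering may keep the cores while discarding borders and entire small fragments. Abundance would come out low, and area probably lower still.

I will therefore measure dimensions on visible-light images. First I must see whether the grains lie apart and stand out against the alumina, since those with poor contrast may still require careful mapping. I will adjust a local threshold until it agrees with several hand-traced fields on count, area and summed Feret diameters, reviewing omissions and false hits individually.

Then I will take one longer infrared measurement well inside each grain, accumulating enough scans for a clear library match. Extra positions on a few grains will show whether one is representative. Every confirmed polyethylene fragment counts once, at its optical size.

Fast Raman maps can lose over half the area, but laboratories disagree and my instrument may differ. I will lay the inherited maps over my images, reconnect broken regions and measure what fraction of the confirmed area they captured.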